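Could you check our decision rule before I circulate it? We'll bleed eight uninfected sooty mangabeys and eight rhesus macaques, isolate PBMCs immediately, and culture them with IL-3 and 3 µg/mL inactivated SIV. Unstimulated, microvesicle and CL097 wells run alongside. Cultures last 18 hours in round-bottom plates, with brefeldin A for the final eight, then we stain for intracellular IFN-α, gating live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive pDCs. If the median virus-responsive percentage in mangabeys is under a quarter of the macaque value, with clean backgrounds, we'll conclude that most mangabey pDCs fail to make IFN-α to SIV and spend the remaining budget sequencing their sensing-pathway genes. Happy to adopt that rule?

Brefeldin A goes in at hour ten, so the stain mainly records IFN-α made between hours ten and eighteen. Most of what a cell made earlier will already have been secreted. A pDC that responded vigorously at hour six and then stopped could look just like one that never responded.

Is that a realistic concern? pDCs can begin producing IFN-α within hours of sensing virus and then become refractory. Inactivated virus may drive a slower response than a small agonist, so your window could suit macaques well. But nothing here establishes that mangabeys share their timing. An earlier or more quickly terminated response could satisfy your rule with virus sensing intact, sending the remaining budget after a defect that does not exist.

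Would the controls expose this? Clean unstimulated and microvesicle wells exclude background activation, but say nothing about missed production. A good CL097 signal would show that the antibody recognises mangabey IFN-α and that the gate contains competent cells. It would not establish the timing of the response to SIV, and a weak signal would be ambiguous because that response may also have finished early.

Other worries are smaller. Immediate isolation and IL-3 favour pDC survival, and eight animals per species is reasonable for seeking a fourfold difference. More animals would not repair the window, though. Nor would simply adding brefeldin at the start, since it can interfere with the trafficking needed for induction.

I would not circulate the rule yet. Add parallel wells for both species with earlier brefeldin windows, such as hours two to six and six to ten, and measure accumulated IFN-α in brefeldin-free supernatants, per pDC, using an assay that recognises both species. If mangabey responses are low across all windows and in the supernatant, despite a working CL097 response, sequencing is justified. If early staining or secretion is substantial, drop the claim of failure and investigate the duration of the response instead.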